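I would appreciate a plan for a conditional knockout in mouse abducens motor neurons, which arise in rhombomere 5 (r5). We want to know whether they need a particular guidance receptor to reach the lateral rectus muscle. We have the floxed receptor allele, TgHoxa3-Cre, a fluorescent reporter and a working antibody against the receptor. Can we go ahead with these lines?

Those lines suit the job. TgHoxa3-Cre can give a falsely normal mutant when the neurons come from caudal r6, which it fails to recombine, and MafB-Cre is needed in that case. Mouse abducens motor neurons are established r5 derivatives, so they lie within your driver's domain.

Breed Cre-positive embryos carrying two floxed alleles and the reporter, and use Cre-positive littermates with a wild-type receptor allele as controls. Identify the abducens nucleus by its position and a motor neuron marker such as Isl1. In each embryo, divide its reporter-positive motor neurons by all its motor neurons to estimate recombination. Confirm loss of the receptor with your antibody, since the reporter and the target allele may recombine with different efficiencies.

Next, stain stage-matched embryos for neurofilament and score, blind to genotype, whether the nerve reaches the lateral rectus. Count the cell bodies too, so that you can distinguish neuron loss from misrouting. When describing any defect, remember that neighboring cells in the Cre domain also lose the receptor.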